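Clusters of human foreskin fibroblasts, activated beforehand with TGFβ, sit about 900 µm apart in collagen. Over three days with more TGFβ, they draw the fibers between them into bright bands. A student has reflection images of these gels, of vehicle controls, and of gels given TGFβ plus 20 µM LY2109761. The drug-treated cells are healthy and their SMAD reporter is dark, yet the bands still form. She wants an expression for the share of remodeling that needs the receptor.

Start from what contributes to brightness. Vehicle gives C, and TGFβ raises it to T. Suppose the drug blocks a fraction b of that rise while adding remodeling of its own, S. In a simple additive model, treated gels give

D = C + (1 − b)(T − C) + S.

Rearranging gives the measured inhibition:

(T − D)/(T − C) = b − S/(T − C).

This equals the share she wants only when blockade is complete and S is negligible. At 20 µM, LY2109761 can provoke enough MEK–ERK-dependent remodeling to cancel b entirely. Neither a SMAD reporter nor a viability stain detects S.

To expose S, she should give drug without TGFβ and look for brightness above C. To minimize it, she should dilute threefold from 20 to about 0.25 µM, holding DMSO constant, and plot D at every dose. A U shape indicates that S takes over at the top.

She should report inhibition at the lowest nontoxic dose that suppresses both SMAD and banding without raising phospho-ERK relative to total ERK. That is probably near 2 µM, although evidence for this window is narrow and her own curve takes precedence.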